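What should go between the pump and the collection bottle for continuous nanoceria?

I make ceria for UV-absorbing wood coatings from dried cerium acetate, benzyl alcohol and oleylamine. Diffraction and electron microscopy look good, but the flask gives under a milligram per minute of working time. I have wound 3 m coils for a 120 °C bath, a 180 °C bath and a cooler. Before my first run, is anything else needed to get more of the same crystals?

Best answer: Water boils at your bath temperatures while the organic reaction mixture stays liquid, and you can exploit that difference. Pumped by itself, this mixture plugs hot tubing. With water present, steam appears to carry the droplets through.

Add an unheated T-connector supplying 1.5 mL/min of water to 2 mL/min of precursor. Do not apply back pressure to stop the bubbling. Discharge through a secured line into a vented container behind your hood shield. Production should rise roughly twentyfold, giving uniform single crystals of similar shape, though microscopy will probably show that they are bigger.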